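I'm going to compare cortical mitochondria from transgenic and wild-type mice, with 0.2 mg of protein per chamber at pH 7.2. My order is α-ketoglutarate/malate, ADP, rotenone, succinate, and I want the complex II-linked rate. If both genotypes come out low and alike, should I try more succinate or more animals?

First consider that your last step runs in everything the previous steps produced. Such leftovers can suppress a response even when the input is plentiful. Breast cancer cells in stale medium respond weakly even to extra estradiol, probably because their secretions have piled up.

Your version is probably oxaloacetate inhibiting complex II, which pulls rates down and could make different genotypes look identical.

Swap the opening substrate, since rotenone doesn't cancel its effect. In brain, α-ketoglutarate gives succinate rates at least 40% under those with glutamate, which removes oxaloacetate. Use 10 mM glutamate and 2 mM malate with no α-ketoglutarate, then 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate. Compare the genotypes there before ordering more mice.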